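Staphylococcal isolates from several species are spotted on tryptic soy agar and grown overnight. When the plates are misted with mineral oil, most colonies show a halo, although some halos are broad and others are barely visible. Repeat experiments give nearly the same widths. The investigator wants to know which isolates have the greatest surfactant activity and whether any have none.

1. Why might the broadest halo not mark the most active colony?

A halo reflects both activity and distance traveled. Staphylococci make different phenol-soluble modulins, and those that remain near the colony are underrated in every replicate. Poor solubility is the likely reason, although it has not been shown directly.

2. What measurement should be added?

Test colony extracts, which removes the need to cross agar. Scrape each colony from a parallel, unsprayed plate into 500 µL of sterile water and vortex for 10 seconds. Match optical densities if colony sizes differ. Set 20 µL on flat Parafilm and measure its diameter after one minute. With water and 1% SDS as controls, relative spreading is (sample − water) / (SDS − water). Include every isolate, since the frequency of misranking is unknown.

3. How should the two results be read?

Plot spreading against halo width. Agreement supports one ranking. Where they disagree, retest and report both, using drops for recoverable activity and halos for reach. An isolate counts as inactive only if both are negative.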